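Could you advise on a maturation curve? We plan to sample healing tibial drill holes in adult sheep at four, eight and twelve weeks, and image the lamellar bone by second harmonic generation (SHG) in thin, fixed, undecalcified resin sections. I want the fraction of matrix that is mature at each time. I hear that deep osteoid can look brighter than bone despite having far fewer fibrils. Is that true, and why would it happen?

Yes, it can, so scoring by brightness could distort your curve. Already ordered collagen molecules are the likely source of its signal. The excess over bone is harder to explain: mineral might dim bone, or osteoid collagen might differ in density, orientation or packing, naturally or through dehydration.

At each time point, map calcium on a few of the sections imaged by SHG, and overlay the pairs using internal landmarks. If SHG reaches beyond the calcium, first try calculating your fractions from each section's own map, counting unmineralized matrix as immature.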